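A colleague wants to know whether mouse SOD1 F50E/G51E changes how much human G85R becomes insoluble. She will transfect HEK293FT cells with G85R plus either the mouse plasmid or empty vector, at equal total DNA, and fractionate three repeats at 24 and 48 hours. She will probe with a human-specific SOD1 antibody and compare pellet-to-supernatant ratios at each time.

The design answers her question. Overexpressed F50E/G51E, whether mouse or human, pellets on its own, which matters when pelleted monomer is taken as evidence of recruitment. Here the antibody detects only human G85R. The mouse protein adds no signal to either fraction, however much of it sediments, and the empty-vector sample supplies the relevant baseline at matched DNA.

A shift in the ratio therefore reports a change in G85R's solubility. She should proceed as planned and compare the ratios directly at each harvest.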